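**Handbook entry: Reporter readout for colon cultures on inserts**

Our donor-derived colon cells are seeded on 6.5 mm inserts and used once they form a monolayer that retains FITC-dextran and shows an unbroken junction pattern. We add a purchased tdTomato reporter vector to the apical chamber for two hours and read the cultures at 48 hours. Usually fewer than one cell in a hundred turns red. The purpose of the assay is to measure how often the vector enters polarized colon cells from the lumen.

1. **Set aside undosed inserts and inserts for 12 and 24 hours, and save apical washes.** You will need them in step 8.
2. **Fix on the membrane, stain nuclei, ZO-1 and E-cadherin, and use a mounting spacer.** Even a tight monolayer can have unpolarized cells lying on it, and these may account for most red cells. Dissociating or squashing the culture destroys the evidence of where they were.
3. **Image predetermined fields by confocal, in steps of 1 µm or finer, through the full culture height.** Projections merge the two populations, and the top layer alone favors the wrong one.
4. **Map the sheet with tdTomato turned off.** This keeps the signal from influencing you. Compare each cell with its immediate neighbors, because membranes are seldom flat.
5. **Classify every red cell in XZ and YZ.** This step matters most. Record it as integrated if its nucleus is level with adjacent nuclei and it shares their ZO-1 belt. Record it as overlying if it is above the belt with the sheet underneath. Log unclear, edge and gap cells apart.
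6. **Report 100 × integrated positives / all integrated cells.** Give the overlying tally, the all-cell percentage and a version including unclear cells too, so readers can see how much classification matters.
7. **Aim for 100 integrated positives.** Their number sets the precision, which is then about ±20% of the estimate. For none in N cells, quote an approximate 95% upper limit of 300/N percent.
8. **Examine the step 1 samples before calling anything an artifact.** The sheet can extrude cells that the vector entered without losing resistance. Suspect this if dosing increases overlying cells, early positives are integrated, or washes contain red cells. The 48-hour figure may then be too low.
9. **Dose an unpolarized culture alongside.** This confirms that the vector works and shows how susceptible such cells are. The artifact has only qualitative support from another tissue, so establish its size here before switching to flow cytometry.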